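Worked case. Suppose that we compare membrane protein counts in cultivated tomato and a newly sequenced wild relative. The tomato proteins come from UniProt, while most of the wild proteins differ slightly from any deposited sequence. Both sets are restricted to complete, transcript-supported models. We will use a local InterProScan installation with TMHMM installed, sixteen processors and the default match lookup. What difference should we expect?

Unequal annotation quality is the obvious concern, but both sets contain only complete models. The subtler asymmetry is that one set is known to the software and the other is largely new. When known inputs are looked up and new ones computed, any gap in the lookup masquerades as a difference between groups.

Close relatives should have similar proportions of membrane proteins. If retrieved results lack helices, however, tomato will show a deficit, and its relative will seem to have gained anchors.

For a local installation this is only a possibility. It is suggested by the web service, which around 2013 could omit helices from exact UniProt matches unless a residue was changed, probably because licensing kept TMHMM out of stored results.

To settle it, submit a known UniProt membrane protein unchanged and with one conservative substitution outside its helices. Helices in the altered copy alone would confirm the fault. Before counting any protein as soluble, disable precalculated lookup and calculate both sets afresh.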